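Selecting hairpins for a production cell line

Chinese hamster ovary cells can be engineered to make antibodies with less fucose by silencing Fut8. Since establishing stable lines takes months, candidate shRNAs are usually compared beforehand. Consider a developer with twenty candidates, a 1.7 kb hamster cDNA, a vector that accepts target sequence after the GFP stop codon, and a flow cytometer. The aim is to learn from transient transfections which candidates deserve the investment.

Distribute the cDNA among several reporters, each holding about 400–650 bp, and assay every candidate against the segment it targets. With all 1.7 kb behind GFP, useful hairpins may miss the selection threshold. Those acting far downstream tend to leave more fluorescence, so the order of merit can change too.

Each segment goes directly after the stop codon, in sense orientation, in an identical backbone. Preserve a few dozen bases around each site, and include a common site in adjacent segments when possible. Co-transfect an untargeted red reporter, and provide empty-vector and non-targeting controls for each segment.

After 48 hours, express each colour as the percentage of positive cells times their geometric mean fluorescence. Divide by the corresponding empty-vector value to obtain relative green, g, and relative red, r. Percentage knockdown equals 100 × (1 − g/r). Good candidates exceed roughly 75% while r stays near one.

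Support for this design comes from HEK293 cells and may not transfer exactly. Check agreement between overlapping segments, and measure native Fut8 mRNA before making stable lines.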